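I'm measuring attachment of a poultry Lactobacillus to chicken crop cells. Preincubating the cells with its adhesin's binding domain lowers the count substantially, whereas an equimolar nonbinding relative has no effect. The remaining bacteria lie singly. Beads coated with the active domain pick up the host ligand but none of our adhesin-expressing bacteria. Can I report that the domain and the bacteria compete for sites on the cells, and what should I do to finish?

Adherence totals reflect blocking faithfully as long as the blocker gives bacteria nothing new to hold. That can fail with a self-associating domain, which may link bacteria to the cell, produce clumps and keep counts high. One then needs another adhesin as the blocker. Your coated beads capture no bacteria, however, so that concern does not apply.

Keep your design and read the reduction as competition. Calculate 100 × treated mean / buffer mean for each of at least three birds, counting blind, and report it with the nonbinding control.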